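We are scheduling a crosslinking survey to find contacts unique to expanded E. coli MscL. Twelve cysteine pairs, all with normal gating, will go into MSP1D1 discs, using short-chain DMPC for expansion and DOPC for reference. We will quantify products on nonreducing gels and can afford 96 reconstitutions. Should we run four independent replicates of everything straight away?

Cysteine substitutions can impair a channel, but your gating results dispose of that concern. What the whole schedule rests on is a contrast inferred from bulk membranes and transferred to patches only nanometres wide. At that scale the enclosing edge can change lipid packing, and the expected contrast may vanish.

It does vanish for your pair: within this scaffold, MscL is closed in both DMPC and DOPC. Four replicates would compare closed with closed, and could persuade you that none of the contacts changes.

Spend six reconstitutions on a pilot, three in DOPC and three in DSPC. Despite its longer chains, DSPC shifts MscL towards expanded states in discs, for reasons still unsettled. Use about 1:1:80 protein to scaffold to lipid, 40 minutes at room temperature, and detergent removal overnight at 4 °C. Avoid warming towards its melting point, which might weaken the effect. Check a spin-labelled construct by DEER for a consistent move away from closed distances, then commit 72 reconstitutions to the survey in triplicate.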